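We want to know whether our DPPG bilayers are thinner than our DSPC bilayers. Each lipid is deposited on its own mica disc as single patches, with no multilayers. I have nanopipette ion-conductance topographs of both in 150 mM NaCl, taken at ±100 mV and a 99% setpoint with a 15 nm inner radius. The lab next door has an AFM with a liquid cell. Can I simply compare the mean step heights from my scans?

Use the neighbours' AFM for the comparison, imaging both lipids in your saline at about 100 pN.

Anionic DPPG and zwitterionic DSPC could give different ion-conductance heights even if they were equally thick. The tip's clearance reaches a maximum over an uncharged surface and drops with either positive or negative charge. Reversing the voltage only roughly mirrors this dependence, so a mean over both voltages still makes DPPG look thin beside DSPC. Choosing positive bias alone is no guarantee either.

Your topographs answer a different question well. After levelling and registration, subtract the +100 mV image from the −100 mV image and measure the patch-to-mica peak separation in the histogram. Under your conditions, each nanometre corresponds to about 5.8 mC/m² of lipid charge relative to mica.

Without AFM, you would need stacked patches of each lipid, or Poisson–Nernst–Planck clearances d for your pipette, giving t = h − d_lipid + d_mica. That calculation has little direct validation, so do not rest a subnanometre difference on it.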